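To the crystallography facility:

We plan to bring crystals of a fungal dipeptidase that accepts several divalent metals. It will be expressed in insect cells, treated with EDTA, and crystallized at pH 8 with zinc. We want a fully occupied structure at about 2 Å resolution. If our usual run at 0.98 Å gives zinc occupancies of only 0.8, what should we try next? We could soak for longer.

Thanks for asking ahead. That occupancy would be calculated on an unverified assumption, and fitted values inherit the faults of their assumptions. When two viral colour reporters are wrongly treated as equally represented, for example, the calculated number of founding genomes per cell comes out too low.

Your assumption is the element. Assign too heavy an atom and a full site appears partly empty, so you could spend weeks filling vacancies that don't exist.

An M17 aminopeptidase from E. coli can retain manganese at both sites after EDTA and crystallization with zinc, mimicking 0.8 zinc and giving anomalous peaks near 1 Å. We can only suspect this for your enzyme and host, so test it before soaking longer or finalizing the model. Send back-soaked crystals for a fluorescence spectrum and paired datasets at 0.98 and 1.305 Å, straddling the zinc edge. Peaks that fall about fivefold would support zinc and justify more soaking. If they rise, we should refine the element that the spectrum identifies.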